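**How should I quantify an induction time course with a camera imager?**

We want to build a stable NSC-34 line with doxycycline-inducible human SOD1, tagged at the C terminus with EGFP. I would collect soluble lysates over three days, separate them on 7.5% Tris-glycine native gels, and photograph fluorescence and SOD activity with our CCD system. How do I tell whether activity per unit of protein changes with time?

**Best answer:** Ordinarily you would divide clearing by green fluorescence, but here that credits mouse SOD1 activity to your fusion. The two migrate too close for accurate densitometry, whichever imager records them, and the green channel never shows the mouse enzyme.

Build the activity line with SOD1-tdTomato. Its bands are distinguishable and measurable in practice, although that is working experience and not a formal comparison of tag accuracy. Include parental cells, photograph fluorescence, and stain that same gel. At each time point, divide fusion clearing by its red signal, leaving out the mouse band.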